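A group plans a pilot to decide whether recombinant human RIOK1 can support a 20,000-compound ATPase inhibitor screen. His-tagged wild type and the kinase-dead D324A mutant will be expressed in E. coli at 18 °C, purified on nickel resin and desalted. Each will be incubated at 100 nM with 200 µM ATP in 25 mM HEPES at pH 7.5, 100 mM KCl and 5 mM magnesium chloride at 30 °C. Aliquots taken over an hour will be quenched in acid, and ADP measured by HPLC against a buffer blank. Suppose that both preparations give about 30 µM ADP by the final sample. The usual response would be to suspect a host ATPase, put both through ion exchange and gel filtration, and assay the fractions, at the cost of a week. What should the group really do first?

Your 30 µM ADP from 100 nM protein in an hour is five turnovers per minute if RIOK1 made it, so I would first ask whether it is enzymatic at all. ADP in the ATP stock or hydrolysis in the acid quench would also appear in the buffer blank. Nucleotide carried on the protein would contribute roughly 0.1 µM. Neither explains the signal.

Could D324A still be active? It might retain a trace, but losing the catalytic aspartate should not leave the rate unchanged. A host ATPase fits much better, since both proteins had the same single affinity step and desalting removes no contaminating proteins.

A tempting shortcut is an ATP wash on the nickel resin to strip off chaperones. But DnaK alone typically turns over less than once a minute and GroEL only a few times per subunit, so either would have to be abundant. A trace of a fast ATPase could equally be responsible, and might survive the wash while staying invisible on a gel. A mock purification would not save the week either. A positive result would tell you to purify further, and a negative one would leave open a contaminant that binds RIOK1.

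The strongest objection is that equal rates might already show RIOK1 is too slow to screen. However, RIO kinases are typically slow ATPases, and a few micromolar ADP, enough for a sensitive plate assay, could easily hide in the variation in contamination between two preparations. You cannot judge the enzyme until that background is gone.

I am fairly confident that a host ATPase dominates, though whether useful RIOK1 activity lies underneath remains open. Spend the week on ion exchange and gel filtration of both proteins, and assay the fractions. Move toward the screen only if activity follows the wild-type RIOK1 peak and is largely absent from the matching D324A fractions.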